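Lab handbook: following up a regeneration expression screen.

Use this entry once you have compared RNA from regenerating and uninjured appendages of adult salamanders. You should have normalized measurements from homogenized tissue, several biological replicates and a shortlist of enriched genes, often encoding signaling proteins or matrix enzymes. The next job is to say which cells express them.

1. Assay whole blood, because nucleated red cells can carry these transcripts and accumulate in regenerates, raising expression without any resident cell changing.
2. If blood is positive, test purified erythrocytes to exclude leukocytes. Include controls lacking reverse transcriptase to detect genomic DNA.
3. Above all, localize transcripts by in situ hybridization with autofluorescence controls. Identify vessels and erythrocytes, since nuclear staining also labels red cells.
4. Report whole-tissue enrichment meanwhile, listing erythrocytes among possible sources.
5. Recheck each species, because support comes from one newt and results elsewhere are mixed.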